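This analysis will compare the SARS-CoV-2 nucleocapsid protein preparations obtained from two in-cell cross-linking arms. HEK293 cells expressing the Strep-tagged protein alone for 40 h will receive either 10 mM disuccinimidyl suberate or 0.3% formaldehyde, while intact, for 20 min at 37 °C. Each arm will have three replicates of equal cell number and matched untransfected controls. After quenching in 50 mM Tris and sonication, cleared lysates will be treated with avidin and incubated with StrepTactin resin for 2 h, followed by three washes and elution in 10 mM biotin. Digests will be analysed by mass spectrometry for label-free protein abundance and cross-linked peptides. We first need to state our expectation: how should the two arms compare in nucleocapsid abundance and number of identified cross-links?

Label-free abundance mainly reflects unmodified peptides from recovered nucleocapsid, whereas cross-link counts depend on linked peptides surviving preparation and giving assignable spectra. Failed capture would leave eluates resembling the untransfected controls, while failed cross-linking would leave abundant nucleocapsid with few links.

Either reagent could modify the lysine in the Strep tag, WSHPQFEK. However, binding depends chiefly on the central residues, and cellular amines compete heavily for reagent. Most tags would need to be disabled to prevent purification, and nucleocapsid oligomers carry several, so a modest loss is likelier than failure.

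Formaldehyde could also fix nucleocapsid to host RNA in material that pellets during clearing. At 0.3%, followed by sonication, much of that material should remain soluble, although recovery may fall somewhat.

Detection differs more. Disuccinimidyl suberate forms stable links of defined mass and suits this lysine-rich protein. Formaldehyde links are shorter, heat-reversible and chemically more varied, requiring searches that allow for 12 and 24 Da additions.

Nucleocapsid should therefore be a dominant protein in both preparations, at broadly comparable abundance and far above the controls. Disuccinimidyl suberate should yield more identified cross-links, roughly severalfold more, reflecting chemistry and detectability without implying a difference in the protein's organisation.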